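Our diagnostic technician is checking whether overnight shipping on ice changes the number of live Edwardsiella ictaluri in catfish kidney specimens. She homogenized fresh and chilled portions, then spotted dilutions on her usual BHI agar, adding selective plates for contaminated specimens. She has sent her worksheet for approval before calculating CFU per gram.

These plates could confuse poor growth with death in transit. E. ictaluri sometimes makes patches on unsupplemented BHI, whereas catalase lets it form countable colonies. She should pour every enumeration plate with 100 U/mL bovine liver catalase, introducing the sterile-filtered solution at 45–50 °C after autoclaving. That includes her selective plates, whose recovery must be measured against nonselective catalase agar because her usual medium may also fall short. As this has been seen in only one strain, she should confirm it by spotting a kidney isolate on BHI with and without catalase.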